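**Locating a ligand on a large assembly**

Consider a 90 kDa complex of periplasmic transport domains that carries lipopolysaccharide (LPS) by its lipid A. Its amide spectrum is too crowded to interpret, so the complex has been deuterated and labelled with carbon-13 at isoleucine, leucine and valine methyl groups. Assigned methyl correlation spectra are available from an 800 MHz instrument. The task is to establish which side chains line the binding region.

A methyl peak in fast exchange moves in proportion to the fraction of protein occupied, and occupancy depends on accessible ligand. Sensitive labelling cannot compensate for empty sites. Rough LPS, although attractively small and uniform, disperses poorly and may produce no change even in detergent. Begin instead with purified smooth LPS, whose water-loving O-antigen aids dispersal without needing to bind.

Record a reference, then add 0.1 mg/mL in matched, detergent-free buffer. Divide each intensity by its reference value before adding more. Some proteins lose signals across whole domains at 0.2–0.5 mg/mL, probably through binding slowly tumbling micelles, and such loss does not define a site. If the signals persist, continue to about 0.8 mg/mL, or towards 2 mg/mL when changes are faint.

Expect small displacements that never saturate, and do not convert total LPS into a Kd. Experience is limited to one transport system and one laboratory-purified serotype, so verify that the perturbed methyls lie together on the complete assembly, remembering that a site may span subunits.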